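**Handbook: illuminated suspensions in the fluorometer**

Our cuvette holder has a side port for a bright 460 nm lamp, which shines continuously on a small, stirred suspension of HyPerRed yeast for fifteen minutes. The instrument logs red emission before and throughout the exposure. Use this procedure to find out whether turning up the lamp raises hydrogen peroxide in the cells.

1. Repeat every lamp setting with peroxide-insensitive C199S cells, because blue light bleaches HyPerRed and can outweigh its brightening.
2. Divide each background-subtracted trace by its pre-illumination reading to remove expression differences. Expect roughly two level minutes, then a fall that steepens with intensity even while peroxide rises. Confirm the timing here, since instruments differ.
3. Divide the normalized sensor value by the mean normalized C199S value for that time and setting. Peroxide shows only as slower fading, so a ratio above 1 reveals it, provided both probes bleach alike.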